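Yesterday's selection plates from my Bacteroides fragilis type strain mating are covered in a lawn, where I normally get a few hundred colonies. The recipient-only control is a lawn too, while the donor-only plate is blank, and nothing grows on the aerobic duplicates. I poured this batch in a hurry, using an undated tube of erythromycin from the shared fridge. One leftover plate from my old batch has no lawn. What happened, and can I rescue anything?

Your new plates almost certainly lack enough active erythromycin, and the lawn is unselected B. fragilis. The blank donor and aerobic plates argue against E. coli breakthrough or a facultative contaminant. Assuming the old plate received the same cells, it also shows that your recipient is still sensitive.

The undated tube is the likeliest culprit, whether degraded, too dilute or mislabelled. Otherwise, in the rush, you may have left the drug out, added too little or put it into very hot agar. Remaking everything fixes all of these. Dissolve fresh powder at 10 mg/ml in ethanol and store dated aliquots at -20°C. Add it to agar cooled to 50 to 55°C at your usual concentration, typically 5 to 10 µg/ml, along with your donor counterselection. If you want to know the cause, pour one plate carefully with the suspect tube and streak the recipient on it. Growth there, with none on fresh drug, implicates the tube.

Your transconjugants are probably still recoverable. Any leftover mating mixture is the best thing to replate. Failing that, scrape the mating lawns today into 1 to 2 ml of prereduced broth per plate, freeze half in 20% glycerol, and spread tenfold dilutions, from neat to 1 in 10,000, on fresh selective plates. Treat the recipient-only lawn the same way as a control, and incubate anaerobically for 48 hours. Restreak colonies on selection and confirm them by PCR, since sensitive cells can hitch a ride from dense plates.

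For a defined construct, that rescue is fine because you need only a few correct clones. For a transposon library, I'd repeat the mating, as growth in the lawn creates siblings and skews representation. Start fresh donor and recipient cultures tonight either way, so a failed rescue costs little time.

Discard the rest of the batch, and test future ones with a sensitive and a known resistant strain before committing a mating to them.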